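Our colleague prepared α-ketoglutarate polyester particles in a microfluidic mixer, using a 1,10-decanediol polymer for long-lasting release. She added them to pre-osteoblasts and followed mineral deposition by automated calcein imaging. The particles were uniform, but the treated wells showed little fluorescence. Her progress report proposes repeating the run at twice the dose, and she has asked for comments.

I would change the diol before repeating this. Doubling the dose also doubles the decanediol, which probably contributes to such particles inhibiting differentiation and aggravating macrophage inflammation. Tolerability matters more than longevity, and switching to 1,8-octanediol can turn inhibition into stimulation. Polymerize it with an equal mass of α-ketoglutarate (120 °C, vacuum, 36 hours) and set the mixer for small particles, which tend to work better. Because evidence is sparse, verify that mineral and alkaline phosphatase rise above wells receiving nothing, free diol or equally sized PLGA.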